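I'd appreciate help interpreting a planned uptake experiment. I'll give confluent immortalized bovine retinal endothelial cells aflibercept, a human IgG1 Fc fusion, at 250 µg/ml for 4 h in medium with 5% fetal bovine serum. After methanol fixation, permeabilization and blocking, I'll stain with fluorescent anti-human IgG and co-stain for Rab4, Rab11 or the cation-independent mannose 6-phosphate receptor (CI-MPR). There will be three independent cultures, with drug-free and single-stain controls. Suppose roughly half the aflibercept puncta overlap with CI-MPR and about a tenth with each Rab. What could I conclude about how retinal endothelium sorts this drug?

You could conclude that, at 4 h, much of the visible aflibercept in these cells lies in CI-MPR-positive compartments, probably late endosomes, with little in recycling endosomes. That suggests routing toward lysosomes.

One might suspect that human Fc misses rescue by the bovine neonatal Fc receptor. That would require poor binding across species, but the bovine receptor binds human IgG1 well, and 5% fetal serum supplies little competing IgG. The mismatch is therefore an unlikely explanation.

Your percentages describe where the drug accumulates at this dose. Recycling cargo leaves within minutes, so a tenth overlapping with each Rab is compatible with continuing recycling alongside the late endosomal pool.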